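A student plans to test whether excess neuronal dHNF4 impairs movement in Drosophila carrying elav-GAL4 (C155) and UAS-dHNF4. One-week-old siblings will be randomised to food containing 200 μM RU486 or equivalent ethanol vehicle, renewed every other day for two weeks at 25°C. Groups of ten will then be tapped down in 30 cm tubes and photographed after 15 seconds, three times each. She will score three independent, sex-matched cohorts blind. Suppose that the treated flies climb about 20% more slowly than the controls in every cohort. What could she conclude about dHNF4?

I first need to ask why feeding RU486 would change dHNF4 expression. The method was developed for GeneSwitch flies, in which the GAL4 DNA-binding domain is fused to a modified progesterone receptor ligand-binding domain and an activation domain. That receptor segment is what makes transcription depend on the drug. C155 makes ordinary GAL4, which lacks it and is active in neurons from embryonic life onwards. Both groups will therefore have overexpressed dHNF4 throughout development and adulthood, whatever they eat.

Could RU486 itself account for a 20% slowing? Two weeks at 200 μM could plausibly affect feeding, metabolism or muscle function enough to do so. With ethanol matched and siblings randomised, the drug is the only systematic difference I can see. It might interact with the excess dHNF4, but she has no flies without that excess to tell her.

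So I think she could conclude only that RU486 slows climbing in this genotype. The result would say nothing about whether excess neuronal dHNF4 impairs movement. To test that in adults, I would use elav-GeneSwitch with UAS-dHNF4, confirm induction in heads, and give both drug and vehicle to driver-only flies as well. Slowing beyond the drug's effect in those controls would implicate dHNF4. Alternatively, she could keep C155, omit RU486 and compare against background-matched driver-only and UAS-only flies, accepting that any defect might arise during development.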